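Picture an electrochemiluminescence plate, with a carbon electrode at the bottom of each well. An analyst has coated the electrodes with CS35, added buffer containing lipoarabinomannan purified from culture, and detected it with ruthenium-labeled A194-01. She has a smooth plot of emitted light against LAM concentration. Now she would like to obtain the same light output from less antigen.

Even an excellent reader counts only antibody that binds, and esters on native LAM probably cover many terminal binding sites. She should remove them, starting with 0.25 N NaOH at 37 °C for two hours, then neutralizing and desalting. The anchor's fatty acids go too, but those matter for sticking to bare surfaces, and her antigen is held by an antibody.

In ordinary sandwich ELISA, saturation needs nearly tenfold less LAM. That figure is unconfirmed on electrodes, so she should compare treated and mock-treated curves, matched for recovered carbohydrate.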